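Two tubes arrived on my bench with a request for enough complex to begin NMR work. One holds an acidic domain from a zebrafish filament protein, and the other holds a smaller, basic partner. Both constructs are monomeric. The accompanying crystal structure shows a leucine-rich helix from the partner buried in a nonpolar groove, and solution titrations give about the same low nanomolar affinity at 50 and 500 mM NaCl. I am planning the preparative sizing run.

The affinity barely changes over a tenfold range of salt, which fits the buried leucines in the structure. This interface is mainly hydrophobic, whatever the net charges of the proteins may be.

An acidic piece of a filament paired with a basic protein could otherwise have worried me. Filaments can conceal feeble electrostatic contacts through avidity, and an isolated contact of that kind may survive a column only at around 5 mM NaCl. Here the isolated monomers bind tightly at a hundred times that concentration. Taking the salt away would only risk aggregation, stray charge interactions and loss of protein on the resin, so I will do a standard preparation.

First, I will equilibrate the column in 20 mM HEPES, 150 mM NaCl, pH 7.2, until the conductivity and absorbance are steady. I will run a little of each protein separately so that I know their elution positions.

Next, I will measure the stocks and combine them with the smaller partner in roughly twofold molar excess. I do not need to dialyze them beforehand, because modest differences in salt will not affect this interaction. After five minutes on ice, I will look for precipitation, spin the sample and load the supernatant in a volume small enough to keep the peaks resolved.

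Then I will run fractions from across the trace on SDS-PAGE. I want both proteins together in an earlier peak, with the surplus partner following later. If they fail to travel together, I will check for degradation, misfolding or a concentration error, since the titrations already argue against salt as the cause.

Finally, I will pool the fractions with a steady ratio of the two bands, exchange them into the NMR buffer and concentrate them. Reinjecting a small aliquot will tell me whether the complex is still intact and free of aggregates before I hand it over.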